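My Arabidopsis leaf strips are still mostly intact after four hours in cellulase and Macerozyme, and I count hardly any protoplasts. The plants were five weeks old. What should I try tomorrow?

My best bet is that the enzymes aren't getting into the tissue, so try peeling the leaves tomorrow. Five weeks is usually fine if the plants haven't bolted.

1. Pick flat, expanded leaves from well-watered plants. Stick the upper surface to autoclave tape, press Magic tape onto the underside, and peel off the lower epidermis. If peeling fails, cut 0.5 to 1 mm strips with a new razor and vacuum infiltrate for 30 minutes.
2. Make fresh solution, since weak enzyme is the next suspect. Use 1.5% Cellulase R-10 and 0.4% Macerozyme R-10 in 0.4 M mannitol, 20 mM KCl and 20 mM MES, pH 5.7. Warm to 55 °C for 10 minutes, cool, then add 10 mM CaCl2 and 0.1% BSA.
3. Float about ten leaves, peeled side down, on 10 mL at room temperature and 40 rpm for 60 to 90 minutes. Strips need about three hours.
4. Add an equal volume of W5 and swirl, because digested tissue can hold its cells until moved. Filter through 70 µm mesh and spin at 100 g for two minutes.

Check a drop under the microscope after an hour. If peeled leaves are still intact, borrow another batch of enzymes. Lots of loose chloroplasts mean the cells are bursting, so try 0.5 M mannitol and cut pipette tips.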